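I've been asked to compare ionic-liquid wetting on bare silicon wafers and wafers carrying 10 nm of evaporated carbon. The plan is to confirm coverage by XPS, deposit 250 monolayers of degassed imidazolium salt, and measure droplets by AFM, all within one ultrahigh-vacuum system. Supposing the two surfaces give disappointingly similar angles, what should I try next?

Most people would blame absorbed moisture, but these samples never meet air. What bothers me is that a deposited film gets wetted after its last inspection. Liquid can overcome adhesion that was sufficient for dry handling, exposing whatever is underneath. Cell biologists face something similar when cells rip a gelatin coating, probably by pulling, and the holes get counted as digestion.

If my carbon moves, both sets of droplets could be touching the wafer, and I'd wrongly conclude that carbon makes no difference.

Prior XPS cannot exclude this. On indium tin oxide, ionic liquids displace 20 nm carbon by about 200 monolayers, sometimes 100. Silicon needs its own test, so next I'll deposit 25, 50, 100, 150 and 250 monolayers and scan between droplets for retracted edges and steps near 10 nm. I'll repeat the comparison at a dose where the film remains whole.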